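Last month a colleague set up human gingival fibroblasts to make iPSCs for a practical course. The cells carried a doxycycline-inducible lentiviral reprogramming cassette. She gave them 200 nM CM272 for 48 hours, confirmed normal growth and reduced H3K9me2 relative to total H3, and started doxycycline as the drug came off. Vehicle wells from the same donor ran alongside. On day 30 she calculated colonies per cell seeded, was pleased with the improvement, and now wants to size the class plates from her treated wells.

Her approach is sound, and she can scale up from those counts.

A reviewer who sees CM272 should ask how the factors were delivered. Given after Sendai transduction, the compound can prevent colony formation altogether. The suspected explanation, which has not been established, is that it activates antiviral genes that interfere with the vector's continuing RNA replication. A Sendai run would therefore need to go without it, however many plates were available.

Here the factors come from an integrated lentiviral cassette. The cells transcribe it from their own DNA, and CM272 does not alter its expression. That conflict does not arise, and an improvement of around threefold would be ordinary.

Her timing was also right. H3K9me2 recovers within about two days of withdrawal, so moving directly into doxycycline preserved the benefit. Her growth check supports the dose, and her vehicle wells provide the proper comparison.

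She should divide the number of colonies the class needs by her treated efficiency to obtain the number of cells to seed, add her normal margin, and allow the same 30 days.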